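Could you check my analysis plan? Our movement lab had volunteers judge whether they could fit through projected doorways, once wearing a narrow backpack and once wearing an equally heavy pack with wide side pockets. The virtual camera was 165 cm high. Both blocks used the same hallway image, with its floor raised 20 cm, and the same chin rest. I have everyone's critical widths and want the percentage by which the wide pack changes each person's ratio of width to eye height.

Most people would divide by 165 − 20 = 145 cm, and you should do just that. The subtraction can mislead when you compare different floors or scenes, because perceived eye level may sit away from the vanishing point and move upward with the floor. Your blocks share one image and one head position, so the same eye height enters both ratios and cancels from the percentage. Calculate 100 × (wide-pack ratio / narrow-pack ratio − 1) for each volunteer, then report the mean with its confidence interval.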